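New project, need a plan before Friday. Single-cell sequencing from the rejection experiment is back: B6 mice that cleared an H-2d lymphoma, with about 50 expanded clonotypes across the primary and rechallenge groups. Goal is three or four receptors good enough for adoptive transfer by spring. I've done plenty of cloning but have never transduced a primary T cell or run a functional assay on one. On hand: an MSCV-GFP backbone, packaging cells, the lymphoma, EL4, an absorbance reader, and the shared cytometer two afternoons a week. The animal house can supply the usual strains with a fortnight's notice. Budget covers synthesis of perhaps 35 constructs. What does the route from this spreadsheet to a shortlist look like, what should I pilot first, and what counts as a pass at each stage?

Pilot transduction first, and order B6 and BALB/c mice now. Use GFP-only vector and a known H-2d-reactive receptor such as 2C. Activate B6 T cells with anti-CD3/CD28 and IL-2 for 24 hours, then spin with fresh ecotropic virus on RetroNectin (1,000 g, 90 minutes, 32°C). Pass is at least 30% GFP twice, with clear control reactivity. If it's low, check titer first.

Meanwhile, rank cleanly paired CD8 clonotypes by expansion, favoring rechallenge and recurrence across mice. Order about 28 as beta-P2A-alpha constructs, reserving the rest for controls and repairs.

Screen in batches by overnight CD137 or five-hour IFN-gamma staining against lymphoma and BALB/c splenocytes in parallel, fixing samples to suit your cytometer slots. I'd pass receptors at three times GFP-only background with either stimulator in two transductions, with EL4 and B6 splenocytes at baseline. The GFP-only control matters because B6 cells are already alloreactive. Skip proliferation against lymphoma alone (MTS) as a gate, since it can miss good killers that do respond to splenocytes, perhaps because tumors costimulate poorly. Staining may miss fewer, so check whether your splenocyte-only hits kill.

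Test all hits, plus a few failures before discarding any, for overnight killing by flow, mixing differently dyed lymphoma and EL4 at effector ratios from 10:1 to 1:1. Aim for 30 percentage points above GFP-only, and let killing decide. A response to BALB/c splenocytes also means recognition of normal H-2d tissue, which is likely and matters for H-2d recipients.

Take the best five or six into mice, passing those that beat GFP-only without toxicity. Normal B6 mice reject this tumor anyway, so arrange Rag-deficient hosts and approval now. Allow roughly a month each for piloting, screening and transfer.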